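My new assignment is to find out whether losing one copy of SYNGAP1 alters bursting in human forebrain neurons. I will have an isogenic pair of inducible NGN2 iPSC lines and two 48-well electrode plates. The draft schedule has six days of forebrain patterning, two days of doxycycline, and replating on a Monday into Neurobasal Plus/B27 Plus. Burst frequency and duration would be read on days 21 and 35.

That Monday medium has to change. Neurons this young take on a more posterior character if they land straight in Plus, with HOXA1 climbing and TBR1 mRNA dropping, and my patterning will not protect them. They would spike anyway, so I could describe a forebrain phenotype in cells with the wrong regional profile. A week without Plus largely avoids this and still leaves me activity to measure. I will pattern as drafted, replate both lines in standard Neurobasal with retinoid-free B27, and start both Plus components the following Monday.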